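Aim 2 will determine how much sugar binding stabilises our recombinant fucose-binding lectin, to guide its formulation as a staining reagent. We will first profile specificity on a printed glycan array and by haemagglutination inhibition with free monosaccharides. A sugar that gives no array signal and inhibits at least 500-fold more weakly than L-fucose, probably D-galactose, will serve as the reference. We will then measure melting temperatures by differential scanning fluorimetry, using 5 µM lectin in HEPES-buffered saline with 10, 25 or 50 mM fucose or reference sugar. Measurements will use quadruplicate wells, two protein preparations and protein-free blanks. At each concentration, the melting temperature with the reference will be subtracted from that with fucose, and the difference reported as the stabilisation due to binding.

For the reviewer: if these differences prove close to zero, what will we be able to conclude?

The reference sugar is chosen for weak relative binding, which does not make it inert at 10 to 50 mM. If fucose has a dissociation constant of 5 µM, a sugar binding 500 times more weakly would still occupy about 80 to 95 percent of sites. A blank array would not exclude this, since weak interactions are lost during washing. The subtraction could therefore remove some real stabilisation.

Could it remove all of it? That would take comparable binding by the two sugars, so it matters whether the 500-fold figure describes the whole protein. It describes only competition at the sites that grip red cells, and galactose bound elsewhere need not inhibit at all. The array does not close this gap, because printed sugars are usually attached through the anomeric carbon and cannot enter a pocket that encloses that end of the molecule. There is thus a risk that galactose passes both screens while binding its own sites about as well as fucose binds the known ones.

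From a null result, the applicants could conclude only that fucose stabilises no more than the reference does. Both might protect the lectin substantially, or neither might, and those outcomes call for different formulations.

I would ask them to postpone the subtraction and first run concentration series of fucose, galactose and several structurally dissimilar sugars against buffer alone. General solvent effects should be small and broadly shared, whereas a sugar that rises above that trend probably binds and should not be the reference.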